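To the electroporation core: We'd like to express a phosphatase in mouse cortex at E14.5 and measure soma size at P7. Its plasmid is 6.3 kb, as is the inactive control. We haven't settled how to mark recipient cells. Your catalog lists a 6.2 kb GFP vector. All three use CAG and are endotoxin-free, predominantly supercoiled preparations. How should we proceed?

Reply: Whenever one plasmid is to report on another, we ask whether they will reach the same cells. Tissue probably filters DNA much as agarose does, letting small, tightly coiled molecules advance farthest. In cortex, a larger effector consequently tends toward later-born, superficial neurons, while a smaller reporter also lights up older, deeper cells that lack it. Measuring those cells would understate a phenotype.

This depends on a difference in mobility. Your plasmids are within 0.1 kb of our reporter and share its supercoiled form, which are the conditions under which ordinary co-electroporation works well.

We will therefore mix our GFP vector with each construct at 1 µg/µL apiece and use the standard procedure. You can select green neurons across the whole labeled depth for your measurements.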